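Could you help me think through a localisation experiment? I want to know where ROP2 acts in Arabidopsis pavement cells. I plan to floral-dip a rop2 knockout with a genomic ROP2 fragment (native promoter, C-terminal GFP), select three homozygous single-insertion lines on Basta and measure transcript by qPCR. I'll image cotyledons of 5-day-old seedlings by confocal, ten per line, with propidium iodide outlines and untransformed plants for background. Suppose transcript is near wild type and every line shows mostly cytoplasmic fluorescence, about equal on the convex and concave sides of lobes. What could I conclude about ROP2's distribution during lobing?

It helps to follow a newly made ROP2 molecule. Normally it leaves the ribosome ending in a CaaL motif, whose cysteine receives a geranylgeranyl group. The last three residues are then clipped off and the cysteine is methylated. That lipid, together with the neighbouring basic residues, holds ROP2 at the plasma membrane, where it is activated and meets its effectors.

Your fusion has a different history. The transferase needs the motif at the extreme C-terminus, and it is now followed by roughly 240 residues of GFP. The protein folds and fluoresces but never gets its prenyl anchor. The basic stretch or S-acylation elsewhere might provide some residual membrane association, but is unlikely to restore normal targeting. This affects essentially every molecule in every line, so normal transcript levels and agreement between lines offer no reassurance.

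The unanchored protein then diffuses through the cytoplasm, which the vacuole presses into a thin layer against the cell edge. It would look about equal on convex and concave sides, just as you describe. You might also miss transient asymmetry because many lobes are already established by day five, but timing would not readily explain the general lack of membrane signal.

You could therefore conclude essentially nothing about native ROP2 distribution during lobing. The likeliest reading is that the tag has mislocalised it. Rebuild the genomic construct with GFP at the N-terminus, keeping the native promoter and an intact C-terminus. Check that it rescues a measurable rop2 phenotype, such as reduced root hair length, since redundancy with ROP4 can make the pavement cell defect mild. Then image younger cotyledons, at roughly two to three days, against a plasma membrane marker. Because adjoining cells' membranes are too close to resolve reliably by ordinary confocal imaging, mosaic expression would help you assign any enrichment to the correct side.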